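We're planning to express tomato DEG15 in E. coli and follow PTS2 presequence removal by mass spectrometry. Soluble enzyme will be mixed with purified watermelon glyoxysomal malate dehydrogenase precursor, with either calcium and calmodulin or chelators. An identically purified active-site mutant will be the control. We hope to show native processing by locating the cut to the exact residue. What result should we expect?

A contaminating bacterial protease is the familiar objection, and your matched mutant covers it. However, you are treating the accuracy of a cut as a property of the enzyme. When the substrate has one highly susceptible junction, it can supply that accuracy itself, and no gain in instrument resolution will reveal the difference.

Your precursor is cut at the proper junction even by an unrelated cysteine endopeptidase. Arabidopsis DEG15 from bacteria matures it with or without calcium while behaving as a general protease. I therefore suspect that you'll find the mature product in both buffers, and be tempted to report a specific enzyme that needs no calcium. The evidence comes from one expression system, though, and tomato may differ.

Whatever the spectrum shows, cleavage of this precursor in vitro cannot establish native PTS2 processing. Add thiolase and glyoxysomal citrate synthase precursors, using fresh enzyme at 30°C for three hours and overnight. Make the claim only if both yield discrete mature products absent from mutant and buffer-only reactions. Separately, incubate the enzyme with 0.13% β-casein and sample at 0, 4 and 24 hours to look for general proteolysis. If tomato follows Arabidopsis, expect casein to be digested and both added precursors to stay unprocessed, even with calcium and calmodulin, and count that batch as a failure.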